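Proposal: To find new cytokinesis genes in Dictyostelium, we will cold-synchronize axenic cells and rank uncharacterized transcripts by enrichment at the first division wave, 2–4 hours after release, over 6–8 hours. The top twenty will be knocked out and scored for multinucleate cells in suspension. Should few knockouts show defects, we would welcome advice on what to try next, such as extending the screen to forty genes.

Review: Going further down the list helps only if the list points the right way. This one assumes that cells emerging from an arrest behave normally, and that genes are most expressed when their products are seen working. Neither is safe. An arrest can leave its mark on the following cycle, and machinery is commonly transcribed well before use.

Here the chosen window contains the G2 growth peak at 3 hours, while the first cycle shows little of the usual mitosis and S-phase (M/S) program, probably as a result of chilling. That program appears at about 5–7 hours, overlapping the proposed baseline. The ranking would tend to promote growth genes and demote the desired ones, and an empty screen might be misread as evidence of redundancy.

The next step, best taken before making any knockouts, is to rerank using the period leading into the second division. Collect RNA hourly for ten hours and exclude 0–2 hours from the contrast. Select genes that peak at 5–7 hours and are significantly higher than at 3 hours. This contrast hasn't been benchmarked, so confirm that genes peaking in the window overlap the cytokinesis cluster's markers in unsynchronized single cells. Draw the twenty candidates from those that also fall sharply by 8 hours.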